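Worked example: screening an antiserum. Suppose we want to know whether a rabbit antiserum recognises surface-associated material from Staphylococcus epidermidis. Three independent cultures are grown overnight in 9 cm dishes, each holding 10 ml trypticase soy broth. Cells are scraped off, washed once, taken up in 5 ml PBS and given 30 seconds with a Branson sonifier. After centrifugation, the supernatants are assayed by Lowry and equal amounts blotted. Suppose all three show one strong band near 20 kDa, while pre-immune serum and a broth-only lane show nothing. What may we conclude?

The conclusion depends on whether the cells are still intact when their supernatant is collected. Overnight, they settle and grow on the dish, accumulating wall-associated proteins and matrix, and perhaps adsorbing broth components. Scraping detaches them largely as clumps. The wash removes most of the medium and some loosely held material, while a few minutes in PBS impose little osmotic stress and allow little time to remodel the surface. Sonication then breaks up the clumps and shears off noncovalently attached material, which stays in solution as the cells are pelleted.

The main risk is that sonication opens the cells, so that the band represents a cytoplasmic antigen. However, a staphylococcus is a small sphere with a thick, highly cross-linked wall, and efficient breakage usually takes lysostaphin, bead beating or much longer sonication. Most cells should survive 30 seconds. Some internal protein will be present, including some from overnight autolysis, but it would have to be abundant or very strongly recognised to supply the only strong band. That is possible, although less likely than recognition of the material this treatment preferentially releases.

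A second risk is that the band reflects something other than an induced antibody binding a bacterial product. S. epidermidis lacks the protein A that complicates S. aureus blots, and general immunoglobulin binding should also have appeared with pre-immune serum. The blank broth lane argues against a medium component, as does the fact that this broth consists largely of digested protein.

The reasonable conclusion is that the antiserum reproducibly recognises an antigen of about 20 kDa in the surface-associated fraction of S. epidermidis, and that this reactivity arose on immunisation. The screen is positive. The antigen's identity, and its accessibility to antibody on intact cells, remain separate questions.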